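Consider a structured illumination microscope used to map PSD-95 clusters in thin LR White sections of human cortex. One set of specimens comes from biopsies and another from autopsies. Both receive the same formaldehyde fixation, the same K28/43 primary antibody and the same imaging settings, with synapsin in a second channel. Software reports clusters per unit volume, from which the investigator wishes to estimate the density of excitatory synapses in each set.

Each cluster is either a labeled synapse or background, so observed density is D = pS + B, where S is true density, p is detection probability and B is background density. Because p depends jointly on clone and tissue history, identical processing cannot guarantee equal p. For K28/43 in autopsy sections, p approaches zero, leaving D ≈ B whatever S is.

Therefore, restore p by screening siblings K28/77, K28/74 and K28/37 on those specimens for abundant, selectively synapsin-adjacent labeling, then use one throughout. Their recovery is known only qualitatively, so cross-check differences with another clone.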